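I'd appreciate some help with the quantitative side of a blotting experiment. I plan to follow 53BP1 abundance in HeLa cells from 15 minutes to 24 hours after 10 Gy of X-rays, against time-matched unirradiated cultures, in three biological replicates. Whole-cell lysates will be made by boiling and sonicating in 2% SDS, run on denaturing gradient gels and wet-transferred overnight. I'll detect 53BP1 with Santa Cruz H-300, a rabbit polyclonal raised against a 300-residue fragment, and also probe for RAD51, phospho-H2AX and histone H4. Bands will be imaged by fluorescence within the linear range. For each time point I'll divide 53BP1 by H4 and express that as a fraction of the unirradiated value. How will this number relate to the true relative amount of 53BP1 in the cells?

Hot SDS and sonication recover both soluble and chromatin-bound 53BP1, and a polyclonal raised against 300 residues generally recognises several epitopes on the denatured protein. Irradiation does cause 53BP1 phosphorylation, but appreciably weakening the band would require masking much of that binding on a large share of the molecules, which is unlikely. H4 is a stable reference over this period, and linear detection keeps both signals proportional to amount.

Your number should therefore track the true relative abundance of 53BP1 approximately one to one, within ordinary blotting error. A value of 0.5 means about half as much 53BP1 per unit of chromatin as in the matched control. Integrate the whole band, including any slightly slower-migrating phosphorylated material.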